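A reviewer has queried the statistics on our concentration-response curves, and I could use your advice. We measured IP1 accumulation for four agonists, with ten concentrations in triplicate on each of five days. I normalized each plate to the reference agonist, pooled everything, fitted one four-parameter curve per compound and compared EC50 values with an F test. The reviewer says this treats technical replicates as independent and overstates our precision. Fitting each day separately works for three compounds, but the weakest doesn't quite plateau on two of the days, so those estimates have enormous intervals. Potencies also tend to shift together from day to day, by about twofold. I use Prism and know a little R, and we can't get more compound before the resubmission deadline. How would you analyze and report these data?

The reviewer is right: your n is five days. I would estimate one pEC50 per compound per day and compare those with day as a block, which needs no new experiments.

- Average the triplicates at each concentration within each day.
- Fit the three well-behaved compounds separately for each day.
- Fit the weak compound's five curves together in Prism, sharing Top and Hill slope but leaving logEC50 separate. The three complete curves then anchor the other two. This assumes its normalized maximum is stable, so check the residuals. Don't fix Top at 100% unless it is demonstrably a full agonist.
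- Compare pEC50 values by repeated-measures one-way ANOVA, matched by day, with Dunnett's test against the reference or Tukey's for all pairs. Matching removes the shared twofold drift, which normalizing the responses doesn't.

Sharing parameters makes the weak compound's estimates somewhat interdependent, and the ANOVA ignores their unequal precision. As a sensitivity check, repeat the comparison without the two incomplete days, and with Top fixed at plausible high and low values. If the conclusion changes, report that potency as approximate, or as a bound, alongside the response at the highest concentration.

A nonlinear mixed model in R's nlme, with random effects on logEC50 for day and compound within day, handles incomplete curves more formally. With only five days it can be difficult to fit, so I'd reserve it for a further request.

Report mean pEC50, Emax and potency ratios with 95% confidence intervals, back-transforming the ratios from paired log differences. Identify the weak compound's Emax as a shared estimate. A plot of pEC50 values joined by day will show how consistent the ranking is.

Your reply could read: "We agree and have reanalyzed the data using independent experiments as the unit of replication (n = 5). Technical replicates were averaged and potencies compared by repeated-measures ANOVA. For one agonist, maximum and slope were shared across experiments because two curves did not plateau."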